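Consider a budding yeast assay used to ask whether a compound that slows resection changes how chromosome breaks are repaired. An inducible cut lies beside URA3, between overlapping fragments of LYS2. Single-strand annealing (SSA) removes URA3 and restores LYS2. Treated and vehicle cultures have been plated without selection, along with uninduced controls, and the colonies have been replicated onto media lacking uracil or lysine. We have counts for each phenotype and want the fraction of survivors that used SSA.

A colony scores Lys+ only if two things happen: repair rebuilds the gene, and the cells express it and grow before scoring. The plate reports both together, whereas our question concerns only the first.

Let N be all colonies, P the Ura− Lys+ count and D the Ura− Lys− count. If S colonies carry the SSA product and a fraction g of them grow on the replica, then P = gS. Using P/N assumes that g = 1. Should treatment lower g, the missing (1 − g)S colonies enter D and resemble end joining. Repeating the assay reproduces this bias.

Counts cannot separate g from S, so we need DNA. Leave D unassigned, recover at least 10–20 of its members per condition from the nonselective plates, and sequence their junctions with parental and Lys+ controls. Complete LYS2 without the intervening DNA establishes SSA. End joining requires an observed junction, and failed reactions remain unresolved.

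If a fraction f of those tested carry the SSA product, fD estimates the missing colonies, giving:

SSA among survivors = (P + fD) / N.

Correct this for uninduced background. Since f can lie anywhere from zero to one, the entire double-negative class is at stake. Give f a binomial interval, and sequence more if minor pathways matter.

This endpoint contains no timing information. For that, measure the rebuilt junction by qPCR at several times, relative to each condition's late value, such as 24 hours. Product can only follow cutting, so also measure cutting by qPCR across the site against an uncut locus, and interpret the curves together. Report survival, timing and junction type separately, since fewer survivors and late, normal products support impaired SSA without implying extra end joining.

Finally, restreak confirmed clones without lysine for longer. Recovery suggests lag or reversible silencing. Evidence that g falls below one is sparse and may not extend to this construct. If sequencing gives f = 0, the formula returns the usual count.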